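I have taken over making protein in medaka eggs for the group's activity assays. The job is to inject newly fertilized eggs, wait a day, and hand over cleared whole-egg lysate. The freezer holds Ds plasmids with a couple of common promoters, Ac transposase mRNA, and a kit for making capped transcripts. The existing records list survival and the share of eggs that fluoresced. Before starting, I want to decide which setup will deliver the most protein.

A whole-egg lysate contains protein made outside the embryo as well as inside it. So the usual reason for injecting medaka cytoplasm, poor transfer from yolk to embryo, doesn't bind me.

I have to pick construct and site as a pair. In cytoplasm there is little to choose among ef1αA, β-actin and mRNA. In yolk only ef1αA climbs substantially, to about 3.5 times its cytoplasmic activity and five times that of β-actin. The yolk syncytial layer might be responsible, though that is unproven.

My default will therefore be 2–4 nL into the yolk of one-cell eggs, using 10 ng/µL ef1αA Ds plasmid and 100 ng/µL Ac mRNA. Doubling the DNA would just kill more eggs. I'll enlarge batches by a quarter to offset poorer survival, hold them at 28°C, and lyse the fluorescent ones whole at one day, before activity declines.

The old fluorescence percentages can't guide me, as they run high regardless of yield. Since the evidence covers just one reporter and strain, I'll try my candidates at both sites and score each as activity per positive egg × survival fraction × positive fraction.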